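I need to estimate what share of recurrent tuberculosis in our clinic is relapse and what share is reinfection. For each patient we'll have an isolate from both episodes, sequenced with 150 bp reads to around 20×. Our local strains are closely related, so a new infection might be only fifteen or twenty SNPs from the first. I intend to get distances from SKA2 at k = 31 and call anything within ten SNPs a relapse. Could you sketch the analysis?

Your estimate depends most on recovering the SNPs before you classify anyone. At 20×, SKA2's default requirement of five copies per k-mer strips out genuine variants as well as errors. Expect only about a third to remain, so a reinfection eighteen SNPs away could read as six and be called a relapse. Requiring three copies gets back to about nine in ten, with few false calls. These proportions are established only in simulation, so take the final setting from your reads.

Start with `ska cov` at k = 31 on the isolates with least data. Pick a lower cutoff from the fitted value or the dip between the error and coverage peaks, even if the coverage peak sits above 5.

Next, build a few patients' pairs at both settings and compare distances, missing sites and `ska nk` totals. Accept the lower setting when missing sites decrease and totals close in on genome size. Investigate excess totals for errors or contamination, and map or resequence isolates that stay short.

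Finally, rerun `ska build` on everyone with the accepted `--min-count`, apply your ten-SNP rule to the new distances, and report the relapse share from those calls.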